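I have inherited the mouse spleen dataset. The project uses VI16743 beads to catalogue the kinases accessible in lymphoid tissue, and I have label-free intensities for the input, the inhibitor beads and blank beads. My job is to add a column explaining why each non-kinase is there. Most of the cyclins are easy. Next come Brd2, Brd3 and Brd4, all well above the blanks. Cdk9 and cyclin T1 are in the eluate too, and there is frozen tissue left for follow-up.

My first impulse is to write "via Cdk9," but these beads would catch Cdk9 whether or not it carried anything. Kinase inhibitors can also sit in bromodomain acetyl-lysine pockets, even when I can't spot an acetyl-lysine mimic. I should work through this properly.

First, I check the ligand's history. VI16743 is one of several unrelated inhibitors that enrich all three BET proteins, though for this compound the evidence stops at enrichment.

Second, I look at the family. Brd2 and Brd3 have no C-terminal motif for recruiting Cdk9-cyclin T, so that complex explains them poorly. The bromodomains they share with Brd4 would explain all three. This is my strongest clue.

Third, I keep the blank beads as background. Subtracting whatever sticks to a kinase-inactive analogue could erase true bromodomain binders.

Fourth, I fill in the column today with "putative direct binder, probably through its bromodomains; indirect capture not excluded."

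Fifth, I will split fresh lysate among three titrations, using free VI16743, a BET bromodomain inhibitor and a selective Cdk9 inhibitor. The free compound can only tell me that capture is specific, because passengers depart with their carriers. If the BET inhibitor removes the proteins and they remain while Cdk9 is competed off, I have support for direct binding. If Brd4 falls in step with Cdk9 under the selective inhibitor, I will relabel it as indirect.

Sixth, for affinity, I will put the vehicle sample's flow-through over fresh beads to correct for depletion. Each protein's apparent Kd is its free-ligand EC50 multiplied by the ratio of second to first pulldown intensity.

Last, I can test the site with tagged human BRD4 carrying Y97A in the first bromodomain or Y390A in the second. If my validation beads hold both domains, I must remember that a competitor selective for one will look misleadingly weak.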